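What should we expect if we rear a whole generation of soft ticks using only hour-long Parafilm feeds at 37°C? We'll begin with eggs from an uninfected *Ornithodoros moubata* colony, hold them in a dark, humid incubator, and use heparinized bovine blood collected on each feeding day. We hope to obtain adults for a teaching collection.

People tend to worry first about blood deteriorating in storage, but yours won't be stored.

Relying on one feeding method from hatching onwards raises another question, since the youngest animals may be unable to use it. The related *O. tholozani* can stall this way: its larvae are probably too small to attach to membranes, and are immersed in blood overnight instead.

That bottleneck requires a larva that needs a meal. In *O. moubata*, the larva moults to a nymph on its egg reserves, without feeding, and the nymphs feed well through membranes. Expect adults after several nymphal stages, with ordinary losses. Leave the larvae in the incubator to moult, and start your Parafilm feeds with the first-stage nymphs.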